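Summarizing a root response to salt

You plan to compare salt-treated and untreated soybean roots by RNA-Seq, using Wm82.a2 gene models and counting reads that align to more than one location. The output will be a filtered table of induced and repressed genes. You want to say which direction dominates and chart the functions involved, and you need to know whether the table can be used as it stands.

Screen it for ribosomal DNA first. In immature soybean cotyledons, rDNA segments annotated as genes pass standard filters and can form a quarter to a third of one direction's hits, skewing totals and functional charts. This is not established in roots, but checking is cheap. Search the hit sequences against nuclear and organellar rRNAs, review marginal matches, and class ribosomal protein genes separately as real mRNAs. With no matches, use the table as it stands. Otherwise, report induced and repressed totals with and without the rDNA models, and chart the remaining genes.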